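Reading quickly, I'd take a neuron's weak response to a second sucrose pulse to mean that its vesicles hadn't refilled. But sucrose can also increase the resistance between recording pipette and cell, which by circuit theory reduces the current and understates recovery.

My other reading concerns galectin-8, a protein that gathers on ruptured compartments in macrophages. Chelating calcium with BAPTA-AM stops it gathering, so the cells look protected despite continuing damage. Each intervention weakens a link that carries the news.

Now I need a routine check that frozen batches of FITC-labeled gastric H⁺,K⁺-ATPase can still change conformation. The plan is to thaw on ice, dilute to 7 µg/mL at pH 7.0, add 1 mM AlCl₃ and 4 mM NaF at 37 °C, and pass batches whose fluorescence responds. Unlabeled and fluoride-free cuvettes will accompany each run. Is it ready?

My stimulus also touches the reporting link, so it could produce a response without the event I want. Aluminum fluoride stands where sucrose and the chelator stood, and FITC emission is my current or marker. This mixture strongly quenches the labeled pump, apparently nonspecifically, though a direct reaction with dye is unproven. Since I'd count lost signal as success, I might pass a ruined batch. Neither control would warn me, as dye and complex never meet in them.

The plan isn't ready, because an aluminum trace is no evidence of movement. Any question about that state needs structures or radiolabeled antagonist binding. I'll test batches by forming true E2P in potassium-free buffer with 5 mM MgCl₂ and 5 mM phosphate, looking for a rise of roughly 8%. Against that, fresh aliquots should rise about 7% with 1 mM BeSO₄ and 4 mM NaF, and fall about 8% with 5 mM MgCl₂ and 10 mM NaF.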